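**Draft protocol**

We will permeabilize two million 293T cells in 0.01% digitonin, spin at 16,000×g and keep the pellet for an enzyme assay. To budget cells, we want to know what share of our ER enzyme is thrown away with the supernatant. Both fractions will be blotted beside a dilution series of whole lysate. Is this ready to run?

**Comments**

Saturated bands are the obvious worry, but the dilution series will show the linear range.

A crude fraction also gathers neighbouring compartments, which misleads whenever its signal is assigned to just one. Cultures of ground-up lymph nodes, for instance, count bacteria lodged in the capsule as having entered the immune tissue. This supernatant likewise holds transport vesicles, even when ER markers pellet, so it can overstate free cytosolic enzyme.

You are asking only how much is discarded, however, and enzyme in a vesicle is lost just as completely as free enzyme. Go ahead.

1. Permeabilize for 10 minutes on ice.
2. Spin for 10 minutes at 4°C.
3. Blot equal cell equivalents.
4. Report the loss as supernatant / (supernatant + pellet).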